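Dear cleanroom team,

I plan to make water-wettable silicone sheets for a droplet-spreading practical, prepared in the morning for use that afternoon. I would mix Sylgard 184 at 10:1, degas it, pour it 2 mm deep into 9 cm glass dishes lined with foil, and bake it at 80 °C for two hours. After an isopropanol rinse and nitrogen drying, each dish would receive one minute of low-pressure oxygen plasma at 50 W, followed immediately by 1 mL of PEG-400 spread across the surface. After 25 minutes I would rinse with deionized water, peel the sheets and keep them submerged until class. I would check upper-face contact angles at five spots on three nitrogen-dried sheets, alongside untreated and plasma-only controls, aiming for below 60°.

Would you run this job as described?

The main threat to a wettable silicone surface is hydrophobic recovery, in which mobile chains migrate over the oxidized layer and polar groups turn inward. In air, this can raise contact angles noticeably within hours. Your sheets will spend that interval under water, which favors keeping polar groups exposed, and a target of 60° leaves considerable room for drift during an afternoon class.

PEG-400 is water soluble, so much of it may leave during rinsing and storage. That would matter if you were claiming a permanent graft, but you only need same-day wettability, which plasma treatment and wet storage will probably provide by themselves. Residual PEG could enter the droplets and lower their surface tension, although rinsing followed by hours of immersion should leave little free material. Your plasma-only control will show whether PEG adds anything. The volume is sufficient too, giving a layer roughly 0.15 mm deep across each dish.

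The foil might raise concerns about shielding, but it lies beneath and around the silicone, leaving the upper face open to the plasma. Aluminum is routinely tolerated in low-pressure chambers and does not inhibit curing. Two hours at 80 °C is adequate for a 2 mm layer at 10:1. Excessive plasma exposure can produce a brittle skin that cracks during peeling, but one minute at 50 W is an ordinary dose, and you measure after peeling, when any important loss of wetting should show. A brief isopropanol rinse causes little swelling and is followed by drying. The underside will remain hydrophobic, but you already specify the upper face, and the foil imprint should make the two easy to distinguish.

I would run the job as described. I am fairly confident that the risk of the sheets exceeding 60° that afternoon is low, and your contact angle checks on dried sheets, with both controls, test the property that the students will actually depend on.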